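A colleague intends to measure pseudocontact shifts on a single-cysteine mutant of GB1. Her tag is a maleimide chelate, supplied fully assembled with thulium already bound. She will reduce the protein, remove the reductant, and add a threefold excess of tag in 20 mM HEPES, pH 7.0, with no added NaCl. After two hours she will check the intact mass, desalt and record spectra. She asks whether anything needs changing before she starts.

Her protocol is appropriate for this reagent.

A dilute reagent in low-salt buffer would deserve an objection if she were building the metal site on the protein, by condensing free cysteine onto the two nitriles of attached 2,6-dicyanopyridine (DCP). On DCP-tagged GB1, a night in 10 mM cysteine converts neither nitrile without salt and just one with 300 mM NaCl. That job calls for 0.5 M cysteine with 300 mM NaCl for 30 minutes, followed by a check for a gain of 208 Da.

Her chelate, however, arrives complete. The only bond she needs to make joins the protein's thiol to the maleimide, and no nitrile takes part. This addition is fast near neutral pH and is routinely run with a small excess of label. Adding concentrated cysteine would ruin the labeling, since the free thiol would consume the maleimide.

She should go ahead with the threefold excess in HEPES, confirm that the protein has gained the mass of one chelate, and desalt for NMR as planned.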